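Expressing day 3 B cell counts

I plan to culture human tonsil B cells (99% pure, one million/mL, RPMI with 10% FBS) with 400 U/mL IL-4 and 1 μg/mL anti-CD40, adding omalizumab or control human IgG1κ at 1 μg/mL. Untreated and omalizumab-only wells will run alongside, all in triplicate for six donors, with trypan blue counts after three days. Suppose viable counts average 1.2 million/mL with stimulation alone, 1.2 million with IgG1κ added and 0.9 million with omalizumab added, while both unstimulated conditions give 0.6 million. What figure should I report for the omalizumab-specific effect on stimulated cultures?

Each well starts with one million cells per mL, and those cells can divide, persist, die or be left behind at harvest. Your final count is the balance of these fates, so the question is whether anything besides omalizumab's binding specificity shifts that balance between wells.

During culture, omalizumab's constant region could engage the inhibitory receptor FcγRIIb. However, 1 μg/mL is only about 7 nM, far below the roughly micromolar concentrations needed for substantial monomeric binding. Your IgG1κ control also supplies the same type of Fc at the same concentration, and it leaves the count at 1.2 million. A generic Fc effect would need to remove a quarter of the cells with one antibody and none with the other, which is unlikely. Any Fc engagement that follows binding to IgE would be part of omalizumab's specific action. The equal unstimulated counts also argue against general toxicity from the preparation.

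At harvest, cells activated through CD40 form clumps that can escape sampling. To explain the difference, omalizumab would have to hide an extra 300,000 cells per mL. All three stimulated groups should clump, and IgE-bearing cells available for bridging will be scarce on day 3, so thorough resuspension should keep this small. In the counting chamber, dead cells that have disintegrated are invisible and early apoptotic cells still exclude dye. That prevents you from separating death from reduced division, but the comparison of viable counts remains valid.

Report a 25% reduction in viable cell count relative to the stimulated IgG1κ control, calculated as (1.2 − 0.9)/1.2, or 0.3 million fewer cells per mL. Calculate it within each donor and give the mean and confidence interval across the six. Subtracting the unstimulated 0.6 million gives 50%, but that describes loss of the stimulation-dependent increment and should appear only as a clearly labelled secondary figure.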